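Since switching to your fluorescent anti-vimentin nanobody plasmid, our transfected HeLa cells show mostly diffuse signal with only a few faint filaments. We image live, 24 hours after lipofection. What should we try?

The likeliest cause is too much nanobody. Once the accessible sites on vimentin are occupied, the excess fills the cytoplasm and hides the filaments, and expression is often very high 24 hours after lipofection.

First, look at the dimmest transfected cells with a longer exposure. If their filaments are clearer than those in bright cells, you have your answer. For the next transfection, try a half, a fifth and a tenth of your usual plasmid amount, keeping total DNA constant with empty vector. Image at 24, 48 and 72 hours, and set the display range on the dim cells.

If contrast stays poor, consider these causes in order:

- Out-of-focus light may be masking the filaments. Use a confocal with a 60x or 100x oil objective, glass-bottomed dishes and phenol red-free medium. Focus near the coverslip in well-spread cells at 50 to 70% confluence.
- The network may be sparse or disturbed by transfection stress. Change the medium after four to six hours, or replate the next day and allow a day for recovery.
- The nanobody may be folding or binding poorly. Verify your plasmid prep by sequencing, and try a fresh prep or the fluorescent protein on the other terminus.

One fixed dish will help separate these. Fix in 4% formaldehyde for 10 to 15 minutes and stain with a conventional vimentin antibody in a different colour. A good network in cells with diffuse nanobody points to excess probe or weak binding, with weak binding likelier if even dim cells lack contrast. A poor network only in transfected cells suggests stress or interference by the probe, while poor staining throughout points to your HeLa stock or the stain.

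For routine imaging, a weaker promoter such as PGK, or a stable pool sorted for low fluorescence, will be more consistent. Some diffuse signal will always remain. If it still obscures what you need, fall back on low-level expression of tagged vimentin.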